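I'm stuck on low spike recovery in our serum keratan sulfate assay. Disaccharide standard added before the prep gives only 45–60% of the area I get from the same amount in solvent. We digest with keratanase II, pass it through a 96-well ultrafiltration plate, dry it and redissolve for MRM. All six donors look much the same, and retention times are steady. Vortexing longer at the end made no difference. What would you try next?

My best bet is ion suppression from serum salts, which pass through the filter and concentrate on drying. Your comparison combines suppression with physical loss, so next I'd spike a finished extract.

Using one serum pool, prepare triplicates spiked before the prep, spiked at reconstitution and left unspiked, alongside the solvent standard. Subtract the unspiked area from both spiked sets, then compare them.

- If both spikes are equally low, it is suppression. Dilute the extract two- to fivefold, divert the salt front and adjust the gradient to move the analytes away from it. If that fails, try graphitized carbon cleanup, checking recovery of the disulfated disaccharide. Polyethersulfone or polypropylene filter plates can also shed PEG-like polymers that may add to suppression. Run a full scan of filtered water, and switch to regenerated cellulose if the plate adds ions 44 Da apart.
- If only the early spike is low, it is prep loss, most likely liquid held up in the filter. Rinse the retentate twice with 50 to 100 µL of water and pool the filtrates.
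- If rinsing doesn't restore that loss, spike filtrate just before drying. A low result suggests poor redissolution, so dissolve in water first, then add any acetonitrile your column needs.

Whichever it is, add an internal standard before the prep, ideally isotope labeled, since an analog such as chondrosine only corrects suppression well if it elutes close by. Consistent 45 to 60% recovery is workable with matrix-matched calibrators taken through the whole prep, provided precision and sensitivity pass.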